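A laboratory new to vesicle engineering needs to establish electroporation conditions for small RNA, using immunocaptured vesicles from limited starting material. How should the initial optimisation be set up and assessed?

Start with a small voltage screen on one pooled preparation, judged by nuclease-protected RNA per vesicle. Block the beads first, because adsorbed RNA partly survives washing and RNase, masking loading.

- Use cold, low-salt isotonic sucrose buffer with 1 mM EDTA to limit aggregation.
- Add 25 µg/mL poly(A) for 5 minutes before the cargo and leave it in. Beads vary, so confirm that unpulsed signal falls. Omit it if you elute first.
- Try 0, 200 and 600 V in 2 mm cuvettes, in duplicate, with roughly a billion vesicles and 100 nM RNA. The highest, 3 kV/cm, may load best. Use short pulses and test buffer for arcing.
- Pulse vesicle-free blocked beads at every setting, since precipitates imitate loading, but expect them to overestimate adsorption.
- Remove EDTA, digest with Benzonase plus magnesium, and quantify by stem-loop RT-qPCR with standards and a spike-in. Encapsulated RNA should disappear only when detergent accompanies digestion.

Choose the mildest setting that clearly beats the unpulsed control, passes the detergent test and preserves vesicle recovery, then confirm activity using a fresh preparation. If none does, try cholesterol-conjugated RNA.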